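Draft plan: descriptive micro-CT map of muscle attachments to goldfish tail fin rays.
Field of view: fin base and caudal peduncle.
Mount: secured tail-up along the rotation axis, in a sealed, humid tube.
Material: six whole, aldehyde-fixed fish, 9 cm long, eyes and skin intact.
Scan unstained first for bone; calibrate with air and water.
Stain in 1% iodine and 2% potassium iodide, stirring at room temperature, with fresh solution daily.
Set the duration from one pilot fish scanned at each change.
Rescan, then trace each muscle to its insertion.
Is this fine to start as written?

A whole 9 cm goldfish with its skin on is slow to take up iodine, and if you needed the deep trunk I would worry about an unstained core. Your field of view, however, is the peduncle and fin base, where the body is thin and diffusion distances are short. The rest of the fish will consume iodine, but stirring and daily replacement keep up the supply. The pilot then shows directly when the muscles you care about have contrast, so there is no reason to skin the fish and risk tearing superficial insertions on the rays.

Iodine at this strength can shrink soft tissue, and eyes are particularly prone to distortion, but they lie well outside the scan. Some muscle shrinkage is likely too. That would matter for volumes or fibre lengths, whereas a somewhat thinner muscle still attaches to the same ray. The solution can also acidify and affect mineral during long staining, but you renew it daily, limit exposure through the pilot, and have already recorded the bone.

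That first scan also helps where stained muscle and bone reach similar grey levels. The fin may sit a little differently after remounting, yet the rays can be identified by their order and shape, so naming an insertion does not depend on a perfect overlay. Fine tendons take up iodine less strongly than muscle and may be the hardest part to follow. That is a limit of the method, and the pilot scans will already show how much detail you have before the other five are stained.

As for the mount, putting the long axis on the rotation axis keeps the X-ray path through the peduncle short and fairly even, with the heavily stained trunk below the beam. Securing the fish limits movement, and the sealed, humid tube keeps the thin fin from drying and curling during a scan. Air and water are adequate calibration, since you are describing anatomy and making no claim about mineral density.

I see nothing here that needs changing, so go ahead with the pilot fish.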